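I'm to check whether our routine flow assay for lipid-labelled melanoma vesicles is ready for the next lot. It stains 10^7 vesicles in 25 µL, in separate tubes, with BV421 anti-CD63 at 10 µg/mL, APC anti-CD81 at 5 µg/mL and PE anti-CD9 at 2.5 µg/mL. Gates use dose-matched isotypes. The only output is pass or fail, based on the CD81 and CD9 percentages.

Nonspecific binding would be most people's worry, but the matched isotypes cover it.

What makes me pause is the small reaction. Some targets are underlabelled in little liquid despite an apparent surplus of probe. For unknown reasons, CD63 in these vesicles can read about fourfold lower in 25 than in 100 µL, even resisting a doubled antibody concentration.

That may well happen here. To misclassify a lot, though, it would have to affect a number used in the decision. Only CD81 and CD9 count, and both read the same at either volume in this system. I'll run the assay as written, for 45 minutes at room temperature with mixing in the dark, and judge the lot on those two percentages.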